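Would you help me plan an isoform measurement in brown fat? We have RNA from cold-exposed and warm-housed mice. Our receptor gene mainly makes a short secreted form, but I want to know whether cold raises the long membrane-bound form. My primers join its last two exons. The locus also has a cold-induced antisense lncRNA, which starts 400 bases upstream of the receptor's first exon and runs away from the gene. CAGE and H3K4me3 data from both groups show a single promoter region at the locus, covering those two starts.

Go ahead with the pair you designed. An antisense lncRNA would make me reconsider if its promoter lay inside the receptor gene. Such a promoter can also launch a sense transcript that joins a new first exon to the remaining host exons, as happens in mouse cardiac Trdn. In that arrangement, you need a forward primer upstream of the internal start to avoid counting the extra RNA.

Your lncRNA starts at the front of the gene, and neither group shows a promoter farther in. Transcripts reaching the last two exons have therefore come from the receptor's normal start, however strongly cold induces the lncRNA.

Here is how I would run it.

1. Check RNA quality, remove genomic DNA, and make cDNA from the same input for every mouse. Process warm and cold samples together.
2. Test the primers on serial dilutions of pooled cDNA. Obtain E, the amplification factor per cycle, from E = 10^(−1/slope), using the slope of Cq against log10 input. Make sure there is one product of the spliced size.
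3. Choose two or more reference genes that are stable in your samples. Take particular care here, because cold remodels brown fat and changes many metabolic transcripts.
4. Run technical duplicates, balance the groups across plates, and include water and no-reverse-transcriptase controls.
5. Using a warm-housed pool as calibrator, work out Q = E^(Cq of calibrator − Cq of sample) for each gene. Divide the receptor value by the geometric mean of the references.
6. Compare log-transformed values with the mouse as the experimental unit, and give the fold change with its confidence interval.

An increase can be read as more mRNA for the membrane-bound form. If you also want to know whether the balance between forms shifts, add an assay for the short form's own terminal exon and compare the two fold changes.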